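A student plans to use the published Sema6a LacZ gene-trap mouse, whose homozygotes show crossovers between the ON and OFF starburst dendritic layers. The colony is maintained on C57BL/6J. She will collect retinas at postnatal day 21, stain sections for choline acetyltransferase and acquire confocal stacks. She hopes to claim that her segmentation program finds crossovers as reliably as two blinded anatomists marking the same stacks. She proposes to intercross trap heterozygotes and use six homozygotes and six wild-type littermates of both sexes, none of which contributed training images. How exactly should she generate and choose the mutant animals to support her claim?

What is she claiming? She says that a program finds crossovers as reliably as people reading the same stacks. So the mutants only need to supply real crossovers. She isn't trying to establish what causes them.

Could the trap leave some normal transcript? Gene traps can, but homozygotes of this line already show the defect. Variable severity would just give her a mix of easy and hard examples. Could the background interfere? C57BL/6J lacks the rd8 mutation carried by C57BL/6N, so that source of distorted layers shouldn't apply. Would maternal effects or linked variants matter? I don't see how they would undermine a comparison of readers on identical images.

Are the age and stain suitable? By day 21, the two starburst bands are well established, and choline acetyltransferase labels both. She isn't relying on LacZ to see them, so reporter dosage doesn't set her signal.

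Is the test independent? None of these animals supplied training images. Could selection flatter the program? It could if she picked the most striking retinas, but choosing by genotype avoids that. Are twelve mice enough? I expect multiple crossovers per mutant, with wild types revealing false calls. That seems reasonable, though the precision of her comparison should be estimated with the mouse as the sampling unit.

How much breeding does this take? An intercross should yield about one quarter homozygotes and one quarter wild types. Twenty-four pups would give six of each on average, so she may need an extra litter or two.

I see no likely reason for a special breeding scheme. She should intercross the heterozygotes as proposed and genotype by PCR. She can then take the first six homozygotes and six wild-type littermates that cover both sexes across several litters, before anyone looks at their retinas.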